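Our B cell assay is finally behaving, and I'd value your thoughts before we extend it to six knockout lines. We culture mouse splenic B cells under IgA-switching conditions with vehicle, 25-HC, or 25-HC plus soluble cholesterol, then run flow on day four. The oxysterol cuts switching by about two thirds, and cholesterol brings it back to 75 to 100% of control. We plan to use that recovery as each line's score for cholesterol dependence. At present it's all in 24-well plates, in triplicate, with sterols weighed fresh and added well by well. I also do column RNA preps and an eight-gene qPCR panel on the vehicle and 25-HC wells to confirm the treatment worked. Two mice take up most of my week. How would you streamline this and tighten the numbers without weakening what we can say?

Before scaling up, run your qPCR on wild-type rescue wells too. Soluble cholesterol can restore the SREBP-2 targets that 25-HC represses, though B cells may differ. If Hmgcs1, Ldlr, Fdft1 and Dhcr7 stay low, cholesterol probably bypasses the block. If they recover, your score could reflect cancelled inhibition rather than cholesterol dependence.

After that, drop routine qPCR, since suppressed switching in a wild-type control on every plate shows the treatment worked. Freeze lysates from every arm, and test Hmgcs1, Ldlr and a reference gene if a line responds differently.

Move to 96-well plates, frozen stocks and one master mix per condition. Fresh weighing and well-by-well dosing are probably your main avoidable noise. Store single-use aliquots of 25-HC in ethanol and soluble cholesterol in water, and match solvent throughout. Use 200 µL at your current cell density, fill edge wells with PBS, and compare formats once before switching. Use duplicates and put the savings into mice, starting with about four per line across separate days.

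I would also change the score. Recovery already spans 75 to 100%, and a knockout that barely responds to 25-HC would look fully rescued. Add a cholesterol-only arm to catch independent effects on switching and transcripts, then report suppression and rescue separately, testing the genotype-by-treatment interaction with mouse as the replicate. If rescue is near its ceiling, titrate once and add a half-maximal cholesterol dose to separate the lines.

Include viability and division dyes, because better survival or proliferation can look like restored switching. Confirm interesting lines with an independent sterol synthesis inhibitor, with and without LDL, before calling the difference cholesterol dependence.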